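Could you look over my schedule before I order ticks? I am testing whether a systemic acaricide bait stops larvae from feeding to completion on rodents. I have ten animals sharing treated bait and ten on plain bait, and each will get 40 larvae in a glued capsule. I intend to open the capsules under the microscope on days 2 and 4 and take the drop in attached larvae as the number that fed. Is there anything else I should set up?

Yes, set up a separate wire cage over a water moat for every animal, because your result should come from the replete larvae you catch. Many feeders are never seen under the microscope, dead ones stay attached, and latecomers conceal departures. Your subtraction could show complete protection while larvae are still feeding successfully.

1. Starting on infestation day, search each moat twice daily through day 4, or longer if live larvae are still feeding. Record replete and flat larvae separately.
2. Find the mean replete count for controls (C) and treated animals (T), and report 100 × (C − T) / C.
3. Keep the replete larvae for about eight weeks and repeat the calculation with the nymphs that emerge.
4. Measure plasma drug in all ten treated animals. Shared bait hides individual intake, and one underdosed animal may produce every survivor.
5. Use animals as replicates, and say how many yielded replete larvae. Every control should.
6. Compare the fraction of applied larvae accounted for between groups, since uneven losses can distort the estimate.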